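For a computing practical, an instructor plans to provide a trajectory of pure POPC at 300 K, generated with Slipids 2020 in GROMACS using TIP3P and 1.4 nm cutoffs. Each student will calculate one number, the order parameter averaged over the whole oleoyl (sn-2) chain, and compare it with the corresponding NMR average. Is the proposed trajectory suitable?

1. When does the choice of Slipids version matter for POPC chains?

It matters when the answer rests on the sn-1 chain or the esters. At 300 K, the update's gains in headgroup and glycerol order come with poorer sn-1 order and coinciding ester depths, neither of which shows in area per lipid. An exercise on those features should use the original parameters with 1.4 nm cutoffs.

2. Does this exercise depend on those features?

No. The students need overall sn-2 order, which both versions reproduce about equally well. Both also misrepresent the splitting between hydrogens at sn-2 C2 and C3, but the class is not examining that splitting, and reverting would not repair it.

3. How should the practical proceed?

Students should calculate S = ⟨3cos²θ − 1⟩/2 for the sn-2 C–H bonds over equilibrated frames, where θ is the angle to the bilayer normal. They should then average the magnitudes over the same carbons as the NMR reference. The instructor should go ahead with the 2020 trajectory.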